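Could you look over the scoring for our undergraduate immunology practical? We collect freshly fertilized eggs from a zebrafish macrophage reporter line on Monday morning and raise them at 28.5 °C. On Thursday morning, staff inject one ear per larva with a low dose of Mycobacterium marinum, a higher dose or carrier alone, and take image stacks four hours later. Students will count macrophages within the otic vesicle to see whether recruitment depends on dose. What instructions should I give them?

Your scoring rule suits this schedule. I checked the calendar first, because the age of the fish affects where recruited macrophages end up. In larvae injected at 4 days post fertilization, imaging suggests that they tend to remain around the vesicle, and an interior count underestimates the response unless the neighboring tissue is added. Monday morning to Thursday morning makes your fish 3 days old. At that age, macrophages enter readily enough for the students to use the wall as their boundary.

I would give the class these instructions.

1. Work from coded files so that you cannot tell which dose a larva received.
2. Trace the vesicle wall through the stack and count the labeled cells inside it. Take care to count a cell only once when it spans several slices.
3. Decode the files and calculate the mean for each group.
4. Subtract the carrier mean from the mean at each dose, which accounts for resident cells and those drawn by the needle wound.
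5. Plot the two net responses with confidence intervals and compare them.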